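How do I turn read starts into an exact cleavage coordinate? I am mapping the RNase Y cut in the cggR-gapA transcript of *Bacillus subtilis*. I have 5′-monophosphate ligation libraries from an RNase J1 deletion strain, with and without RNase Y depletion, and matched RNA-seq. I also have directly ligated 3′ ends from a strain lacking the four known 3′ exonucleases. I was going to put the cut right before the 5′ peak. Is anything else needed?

These reads arise when ligase joins an adapter to an RNA bearing a 5′-monophosphate, so the first base after the adapter is the base that carried the phosphate. Whether it also marks the cut depends on what the nuclease left behind.

EndoA and the glmS ribozyme leave hydroxyls. In a strain without RNase J1, those products become ligatable after an unidentified activity removes two nucleotides, which displaces their peaks downstream. You are mapping RNase Y, which leaves a monophosphate directly. Your reading is the right one, and no offset should be applied.

1. Remove adapters, align the reads, and count only the first RNA nucleotide of each, keeping the strands separate.

2. Score each position as its count divided by the 90% winsorized mean of the 50 nt downstream, leaving out the closest two. Start by keeping scores above 7.5 with more than 10 reads per million coding-sequence reads. Look at adjacent peaks individually before combining them.

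3. Normalize the candidate peak to local RNA-seq coverage and compare your two conditions. It should weaken when RNase Y is depleted. Normalizing keeps a change in transcript abundance from passing for a change in cleavage.

4. Find the upstream fragment's last nucleotide in your 3′ library. RNase Y leaves a 3′-hydroxyl, so direct ligation is suitable. An end immediately before your 5′ peak supports a single untrimmed cut.

5. Label the peak nucleotide +1 and report the bond between it and the preceding nucleotide in the transcript. For a peak at genome coordinate p, that is between p − 1 and p on the plus strand, or between p and p + 1 on the minus strand.

Give the strand and reference genome version with the coordinate. The libraries you already have are enough for this assignment.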